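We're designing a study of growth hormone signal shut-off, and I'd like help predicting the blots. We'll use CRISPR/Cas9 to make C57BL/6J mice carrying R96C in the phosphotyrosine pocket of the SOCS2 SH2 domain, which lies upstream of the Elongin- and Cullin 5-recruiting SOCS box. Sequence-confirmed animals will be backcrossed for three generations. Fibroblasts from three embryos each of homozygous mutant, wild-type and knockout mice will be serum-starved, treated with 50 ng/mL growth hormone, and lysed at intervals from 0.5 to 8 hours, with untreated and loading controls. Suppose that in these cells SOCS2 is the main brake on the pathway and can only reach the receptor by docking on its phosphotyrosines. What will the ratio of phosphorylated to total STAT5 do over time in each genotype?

The position of R96C matters, because SOCS2 has two jobs: its SH2 domain recognizes the phosphorylated receptor, and its SOCS box recruits the ubiquitin ligase. Losing an arginine that helps hold the phosphate should cripple recognition. Could it also disturb ligase assembly? That would require a structural effect reaching from the binding pocket to the separate Elongin and Cullin 5 contacts, which is not the expected result of this substitution. It also would not change your prediction. If docking is the only route to the receptor, SOCS2 that cannot dock fails as a brake whether or not it carries a ligase.

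All three genotypes should have little phosphorylated STAT5 after starvation and a strong rise by 0.5 hours. The early peaks should be broadly similar, since SOCS2 is mainly a feedback inhibitor that must first be induced by STAT5.

In wild-type cells, SOCS2 will accumulate over roughly the first one to two hours, bind the receptor, compete with STAT5 recruitment and promote receptor degradation. The ratio of phosphorylated to total STAT5 should then fall substantially, approaching baseline or a low plateau over the next few hours.

In knockout cells, the ratio should decline more slowly and stay above wild type at the later times. Some decline is still likely, because phosphatases, receptor internalization and other SOCS proteins remain available.

Homozygous R96C cells should closely follow the knockout, even if they make plenty of SOCS2 protein. Total STAT5 should change little in any genotype, so the differences will lie mainly in the phosphorylated band.

Expect a similar initial rise in all three, followed by prompt shut-off in wild type and similarly prolonged signalling in R96C and knockout cells, with the clearest separation at roughly two to eight hours.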